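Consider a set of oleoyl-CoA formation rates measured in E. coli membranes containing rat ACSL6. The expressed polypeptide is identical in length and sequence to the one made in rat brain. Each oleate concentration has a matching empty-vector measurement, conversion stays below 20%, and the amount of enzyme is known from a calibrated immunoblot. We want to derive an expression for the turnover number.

Most people would first subtract background and divide by enzyme amount, E. Since host and recombinant activities add,

rate = background + kcat × E × [S] / (Km + [S]).

Thus (rate − background) / E approaches kcat at saturation.

This constant belongs to whichever protein was expressed. A C-terminal tag can depress ACSL6 activity roughly tenfold relative to an N-terminal one, although findings are inconsistent and such fusions need checking against untagged enzyme. Our polypeptide has no added residues, so we fit the equation and report kcat unadjusted.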